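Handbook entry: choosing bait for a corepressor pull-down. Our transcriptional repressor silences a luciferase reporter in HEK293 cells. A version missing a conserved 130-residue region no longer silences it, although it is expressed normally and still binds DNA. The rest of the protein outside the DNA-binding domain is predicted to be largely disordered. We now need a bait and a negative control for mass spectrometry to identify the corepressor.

Map the activity before ordering bait. A large deletion can disable an intact neighboring element despite normal expression and DNA binding, so the conserved region could retrieve irrelevant partners.

1. Tile the region and both flanks with gapless deletions of 10 to 25 residues, because the required element may lie next door.
2. Truncate one isoform from both ends, giving every fragment the same tag and DNA-binding domain. Repression without the conserved region shows that it is dispensable.
3. Calculate (mutant − empty vector)/(wild type − empty vector) within each experiment. Replicates distinguish partial repression from none.
4. Reassign repression to a flank if only deletions there abolish it and a fragment containing that flank works alone.
5. Replace each required segment with scrambled or unrelated sequence of equal length, testing each activity separately. Surviving repression indicates a probable spacer, which would make poor bait.
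6. Use the smallest active fragment as bait once it contains the required segment and retains the original specificity. An inactive same-length replacement makes a matched control.
7. Check hits with several small mutations that disrupt binding, because repression that survives lost binding argues against a candidate.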